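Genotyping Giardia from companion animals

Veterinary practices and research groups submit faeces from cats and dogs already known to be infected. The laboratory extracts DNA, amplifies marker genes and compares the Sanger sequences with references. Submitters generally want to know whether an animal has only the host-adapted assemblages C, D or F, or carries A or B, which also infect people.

Run 18S, β-giardin and glutamate dehydrogenase (GDH) on every submission, even when the first two agree. These PCRs can prefer different assemblages, and the first two often both miss B despite flawless chromatograms.

1. Screen with 18S, because it amplifies most readily. Cover the 5′ positions needed to distinguish F.
2. Add both other loci. GDH has a poor yield but can expose otherwise hidden B.
3. Log every assemblage seen, because disagreement probably means mixed infection. Repeat surprises, since contamination and recombination also cause discordance.
4. Enter "yes" for any reliable A or B. Enter "no" only when assays able to find both in mixtures succeeded and found neither. Otherwise enter "undetermined", as matching 18S and β-giardin results alone leave B open.
5. Audit each assay by assemblage and host species, dividing its detections by the samples detected by any assay. The supporting evidence is slim and the pattern may depend on primers. Test known mixtures too, because this ratio ignores infections that everything missed.
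6. Quote zoonotic frequency as a minimum with the undetermined count, so that unresolved animals are not read as negative.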